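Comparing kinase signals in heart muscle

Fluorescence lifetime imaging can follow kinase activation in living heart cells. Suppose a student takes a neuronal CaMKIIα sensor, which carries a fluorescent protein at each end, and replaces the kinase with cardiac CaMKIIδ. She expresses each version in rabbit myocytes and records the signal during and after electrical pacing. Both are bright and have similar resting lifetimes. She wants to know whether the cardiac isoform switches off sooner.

She must first establish that both sensors form holoenzymes. Tags tolerated by α appear to disrupt β in cell lysates, so δ needs its own test. Neighbouring subunits phosphorylate each other to sustain activity, and poor assembly should therefore shorten responses and limit their buildup, even after normalization.

Express each sensor and its singly tagged counterpart separately in HEK293 cells. Run ultracentrifuged lysates over Superose 6, detecting fluorescence. Assembled sensors elute near their references, while later peaks indicate smaller species. If these are substantial, exclude cleavage on a denaturing gel, redesign the tags, and repeat sizing and imaging before comparing isoforms.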